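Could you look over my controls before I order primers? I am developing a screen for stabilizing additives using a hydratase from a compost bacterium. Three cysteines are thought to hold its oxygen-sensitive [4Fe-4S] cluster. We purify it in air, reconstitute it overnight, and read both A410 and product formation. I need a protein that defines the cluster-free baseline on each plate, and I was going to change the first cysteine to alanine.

Make the triple alanine variant your candidate baseline. After reconstitution, a single variant can look normal and keep roughly two-thirds of its activity, so subtracting it could erase much of your signal.

Build the singles and doubles too, since this tolerance is sparsely documented and enzyme-dependent. With air exposure matched, divide each variant's A410/A280 by wild type's straight after purification, when defects show best. Repeat after identical reconstitution and desalting, then assay equal protein amounts. Adopt the triple if it stays folded and activity falls stepwise to near background.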